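Inside a washed dish of immune cells, parasites glow red, and less red should mean fewer parasites. Yet a plant flavonol can add light as its dose rises, probably because the cells retain it and it fluoresces through the same filter. Its potency is understated. Treated cells without parasites expose the problem.

Notice what makes that control useful. It removes the target while keeping everything else that might shine.

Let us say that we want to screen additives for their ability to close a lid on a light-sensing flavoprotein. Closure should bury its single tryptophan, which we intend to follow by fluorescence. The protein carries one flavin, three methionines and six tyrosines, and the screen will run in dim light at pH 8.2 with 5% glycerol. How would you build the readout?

Again we want to score one reporter amid material that may share its colour, and any such background will be scored along with it. The tryptophan is our parasite, and the rest of the protein is our host cell.

What might shine there? You need a fact that the analogy cannot give you. Some protein tyrosines ionize around pH 8, and tyrosinate emits at 340–345 nm. That would probably make a closed lid look partly open, costing us useful additives.

The customary 295 nm excitation excludes neutral tyrosine but lets tyrosinate through. So begin with a variant lacking the tryptophan, at the screen's concentration, pH and settings, with and without additives. If emission is negligible, use the ordinary tryptophan peak. If the protein itself emits, washing cannot remove its own residues. Put 7-azatryptophan in the lid, excite at 310 nm and collect near 380 nm. Before screening, establish that unlabelled protein gives no band and labelled protein keeps its activity and kinetics.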